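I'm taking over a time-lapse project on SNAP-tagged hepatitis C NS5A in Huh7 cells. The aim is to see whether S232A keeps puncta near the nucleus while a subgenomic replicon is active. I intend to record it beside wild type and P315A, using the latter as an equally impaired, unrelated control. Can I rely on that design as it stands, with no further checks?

Yes, the logic is sound. If two mutants have equally reduced replication and protein, and only one changes position, those reductions alone don't explain the change. And yes, P315A is a sensible choice. It lies in another domain and, in at least one isolate in Huh7 cells, remains dispersed despite being as impaired as the clustering mutant S225A. S232A shares that clustering, so neither S225A nor their neighbor S235D would serve as my control.

What I can't take on trust is that P315A matches S232A in our tagged replicon. Knowing where a protein sits also doesn't tell me how it moves. Different labs and expression systems have produced different pictures, so I'll test the design here.

I'll begin by adding a second control from a separate region, with a known defect in RNA replication. Then I'll electroporate all four RNAs into one batch of cells and label them identically. At the hour of recording, I'll harvest parallel dishes for replicon RNA and an NS5A blot. This is the check that counts most, because a healthier control could stay dispersed simply by being healthier. Any control that misses the match gets replaced.

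Next I'll record randomly selected cells at one frame rate and hide the file identities. I'll score total fluorescence apart from position and movement, comparing tracks among cells of similar brightness.

Could a plasmid spare me the matching? No, because certain NS5A mutants cluster from plasmids without clustering in replicons. Whichever way it came out, I'd be back checking replicating cells.

If a control also holds its puncta near the nucleus, I'll withhold the claim, bring in another control and run plasmids beside wild type as a complement. If S232A alone does so across independent electroporations, I'll report a mutation-specific effect. I'm keeping the design and adding the second control and the same-day harvest.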